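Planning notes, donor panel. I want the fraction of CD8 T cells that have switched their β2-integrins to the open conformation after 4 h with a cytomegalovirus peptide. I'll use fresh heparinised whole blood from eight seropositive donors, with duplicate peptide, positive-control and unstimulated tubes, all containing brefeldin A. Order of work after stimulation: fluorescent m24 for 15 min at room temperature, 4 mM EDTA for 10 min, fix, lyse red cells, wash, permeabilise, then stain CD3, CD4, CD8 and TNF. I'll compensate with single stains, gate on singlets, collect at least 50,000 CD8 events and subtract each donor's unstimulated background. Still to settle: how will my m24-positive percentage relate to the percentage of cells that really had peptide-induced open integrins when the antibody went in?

My first worry is the EDTA, because the m24 epitope depends on divalent cations and 4 mM is enough to chelate the calcium and magnesium in blood. Added first, it would largely abolish staining. Here, though, the antibody binds in heparinised blood with its cations intact, and bound m24 stabilises the open conformation. Preventing binding is much easier than reversing it. To lose responders, most of the bound antibody would have to leave within ten minutes, before fixation. I expect some dimming at most, affecting mainly borderline cells.

Next I wonder about the singlet gate. Cells with open integrins stick to their neighbours, so I could selectively discard the responders. However, the EDTA step helps break up those conjugates, and lysis and washing disperse them further. I'd expect a modest residual loss, which I can gauge by looking for excess m24-positive CD8 events among the doublets in peptide tubes.

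Could m24 itself trap integrins that open briefly during staining? It could, but fifteen minutes at room temperature should add little, and subtracting the unstimulated tube removes the peptide-independent part.

So I expect my background-subtracted percentage to approximate the true percentage with peptide-induced open integrins when the antibody went in, perhaps running slightly low through dim cells and remaining conjugates. I'll keep the order as written and apply no correction factor. It is a snapshot at four hours, so it needn't exactly match TNF, which has accumulated throughout the stimulation.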